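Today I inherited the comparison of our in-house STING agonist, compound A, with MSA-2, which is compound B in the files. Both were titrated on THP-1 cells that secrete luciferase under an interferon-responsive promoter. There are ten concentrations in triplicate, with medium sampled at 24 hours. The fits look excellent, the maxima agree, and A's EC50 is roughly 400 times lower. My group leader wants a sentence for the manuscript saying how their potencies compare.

What I can write today is "about 400-fold at 24 hours, though the difference could be very different at other times." The medium holds luciferase made throughout the incubation. If one agonist gets going slowly, its curve can continue sliding left long after the other's has almost stopped. That could change my number by an order of magnitude or more, and matching maxima offer no protection.

So the main job is to repeat the whole titration with readings at 8 and 24 hours, using the same cell batch, density and DMSO level. I'll widen the series to cover a 100-fold movement in EC50. If the 8-hour signal is too faint to fix both plateaus, I'll move that reading later.

Each run will give me two ratios, R(t) = EC50_B(t)/EC50_A(t), and two shifts, S = EC50(8 h)/EC50(24 h). Dividing S_A by S_B gives the fold change in R. I'll do at least three runs on separate days and apply a one-sample t-test to log(S_A/S_B), with zero as the null. If there's a difference, I'll add perhaps 16 and 32 hours to look for the ratio flattening out.

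Next comes onset. I'll blot for phosphorylated STING at 0, 0.5, 1, 2, 4 and 6 hours and normalize to a loading control. A shared concentration could saturate the response to A while B barely acts, so each gets its own EC80. I'll take those from the 24-hour curves and say so in the legend.

If A lags, I mustn't leap to a mechanism. A partly inhibited STING assembly has been suggested for agonists that leave the binding domain open, but that is unproven. At such a low concentration, A might just bind or build up in cells slowly. Too few compounds have been characterized for me to borrow anyone's shift values, either.

If the shifts agree, the manuscript gets one ratio covering 8 to 24 hours. If they don't, it gets each ratio and its time, with none singled out as the real one.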